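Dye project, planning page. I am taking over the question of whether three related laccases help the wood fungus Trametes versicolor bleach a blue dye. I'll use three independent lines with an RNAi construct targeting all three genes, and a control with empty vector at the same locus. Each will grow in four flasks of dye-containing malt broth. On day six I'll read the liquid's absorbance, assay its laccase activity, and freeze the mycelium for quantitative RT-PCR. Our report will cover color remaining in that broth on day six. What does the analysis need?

My first thought is whether the expression data will describe the fungus doing the bleaching. That can fail when lines are screened under one condition and scored under another. In Botrytis cinerea, five xylanase genes are silenced by one construct in tomato-extract culture, but two of them climb above wild-type expression in tomato leaves.

Here, each flask supplies both the absorbance and the RNA on day six. Even if Trametes silencing depends on nutrients, dye or age, those are identical for my two measurements. The planned culture screen answers the question, so I can use the ordinary workflow.

1. I'll grow the four replicate flasks per strain together, with uninoculated dye broth as the color reference.
2. On day six, I'll separate liquid from mycelium, read absorbance, run the laccase assay and freeze the mycelium promptly.
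3. I'll amplify each laccase transcript with its own primers, placed outside the RNAi fragments, along with stable reference genes.
4. For each gene, I'll take its quantification cycle minus the mean reference cycle to get ΔCq. Subtracting the control's ΔCq gives ΔΔCq, and relative expression is 2^(−ΔΔCq) when efficiencies are near 100%. Each gene gets its own column.
5. I'll calculate the percentage of color remaining as 100 times the sample's absorbance divided by that of the uninoculated dye broth, after blank correction, and compare each line with the control.

If all three transcripts are low and the independent lines consistently leave more color, that supports a role for these laccases in this broth. The activity readings will tell me how much enzyme function is left, which matters especially if bleaching looks normal. A line that fails to suppress one target simply won't count as a triple knockdown.

I have no reason to add another growth condition or harvest. I'll order the primers and start the flasks as planned.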